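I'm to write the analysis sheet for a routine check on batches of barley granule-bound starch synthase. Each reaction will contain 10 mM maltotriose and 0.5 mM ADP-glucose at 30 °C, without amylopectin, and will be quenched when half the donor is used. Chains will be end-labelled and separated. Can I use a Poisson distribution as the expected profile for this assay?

Reverse reaction could scramble the lengths after donor depletion, but we stop well before that.

Poisson does require products to react like the chains they came from, and it fails when growth carries them into a range that the enzyme handles differently. This enzyme has such a range. At eight glucose units, for unknown reasons, activity nearly triples and extension appears to become processive, so starting from seven gives too many multiple additions.

Can our chains get there? We transfer 0.25 mM glucose to 10 mM acceptor, or 0.025 additions per chain. Reaching eight units takes five additions, so effectively none will. Everything present lies where rates are nearly equal and elongation looks distributive.

I'll use Poisson with a mean of 0.025. The sheet will expect about 97.5% maltotriose, 2.4% maltotetraose and a trace of maltopentaose, and will compare each batch directly with those values.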